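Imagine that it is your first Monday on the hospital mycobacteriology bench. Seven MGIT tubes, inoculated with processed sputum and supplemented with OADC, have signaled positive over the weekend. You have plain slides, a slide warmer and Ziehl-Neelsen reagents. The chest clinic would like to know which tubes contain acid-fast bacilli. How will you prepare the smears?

Most of you would dry, heat and stain. Unfortunately, much of your smear would leave with the rinse water, and you could call a positive tube negative. The broth contains albumin, but heat alone makes poor glue of it. Follow the heat with UV-C and that same albumin holds the cells. We think the light cross-links the protein, though that is unproven.

So, working in containment, spread 30 to 50 microliters over a one-centimeter circle. Let it dry fully, then give it two hours at 65°C. Now comes the step to remember. Put the slide, uncovered and face up, in a crosslinker for ten minutes at about 3.5 milliwatts per square centimeter. If you have no crosslinker, close the biosafety cabinet and run its germicidal lamp for at least four hours. Then stain, still treating the slide as infectious.

You will see a redder background and more debris. We don't know the false-positive rate, so stain uninoculated broth alongside. And because UV can weaken acid-fast staining, validate this separately before using it on sparse samples or direct sputum.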